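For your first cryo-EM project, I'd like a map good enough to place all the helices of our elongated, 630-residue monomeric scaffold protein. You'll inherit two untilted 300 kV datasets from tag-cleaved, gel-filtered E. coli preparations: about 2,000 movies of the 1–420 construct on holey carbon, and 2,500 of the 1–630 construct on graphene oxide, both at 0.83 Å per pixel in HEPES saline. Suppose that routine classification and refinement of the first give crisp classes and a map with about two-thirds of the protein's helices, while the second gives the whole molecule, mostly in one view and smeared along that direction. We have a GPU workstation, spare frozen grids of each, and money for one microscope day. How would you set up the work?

The short construct is two-thirds of the sequence and gives two-thirds of the helices, so further polishing is unlikely to supply the rest. Residues 421–630 exist only in the full-length particles. Merging the datasets might improve the shared region and the reported resolution while leaving that last third just as smeared.

Disorder or proteolysis seems an unlikely main obstacle, since the whole molecule appears in the second map. One dominant view with smearing along it points to preferred orientation, probably from adsorption to graphene oxide. More untilted movies would mostly repeat that view. Full-length protein on holey carbon might behave better, but I have no such grids, and the extra domain could itself cause the preference.

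Tilting the spare full-length grids is the natural remedy, provided the tilted particles can still be aligned. That is my real uncertainty. At roughly 70 kDa, this protein gives little signal, and tilt adds ice thickness and motion to the background from the support. I could spend the day recording new views that refinement misassigns, particularly against an already smeared reference. The crisp map of a fragment near 46 kDa is encouraging, although it comes from different grids. It also gives me a well-resolved alignment reference, and any helices emerging beyond residue 420 could not have been copied from it.

I'll spend the day on the full-length grids, starting at 40° in the thinnest intact ice. I'll process the first few hundred movies live with patch motion and CTF correction, dropping to 30° if the classes lack helical detail. Then I'll combine tilted and untilted full-length particles, initialize their alignment from the low-pass-filtered 1–420 map, and extend refinement to the whole molecule. The map will be finished when the C-terminal helices are separate along the formerly smeared direction.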